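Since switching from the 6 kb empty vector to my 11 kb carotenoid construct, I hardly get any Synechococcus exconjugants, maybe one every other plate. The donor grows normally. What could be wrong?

My first suspicion is that the carotenoid genes are harming the Synechococcus. Strong expression can drain precursors shared with chlorophyll or disturb the photosynthetic membranes, killing new exconjugants. Normal donor growth doesn't exclude this, because expression and metabolism differ in E. coli. The fix is a weaker or tightly repressed promoter, induced only after colonies are established.

Next is restriction, since the extra 5 kb may contain sites that the empty vector lacks. Check the insert against your strain's known systems, then remove any sites or use a donor carrying the matching methylase. Third, the construct may have rearranged or lost part of its oriT, marker or replication or homology region, so get the whole plasmid sequenced from the actual donor and check that any helper plasmids are still there. Size alone can cost some efficiency, particularly for integration, but 11 kb is well within the range of conjugation.

The most informative test is to mate the empty vector, your construct and a promoterless version side by side with one recipient culture. If the promoterless version works, expression is the problem. If both large plasmids fail, suspect restriction or size, and if the empty vector now fails too, look at the culture and plates. While you make that control, mating into a differently marked E. coli will quickly show whether the construct is mobilised.

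For the next attempt, use exponentially growing recipients and five to ten times more cells across several filters. Wash the donor gently, allow 24 to 48 hours in dim light before selection, and use the lowest antibiotic concentration that keeps your no-donor control clean. Keep the light modest and wait an extra week or two for slow colonies.

Do restreak the few you have, because one correct clone may be enough. Once they are free of donor, sequence the whole insert. Repeated deletions or inactivating mutations would strongly support toxicity and justify going straight to an inducible version.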